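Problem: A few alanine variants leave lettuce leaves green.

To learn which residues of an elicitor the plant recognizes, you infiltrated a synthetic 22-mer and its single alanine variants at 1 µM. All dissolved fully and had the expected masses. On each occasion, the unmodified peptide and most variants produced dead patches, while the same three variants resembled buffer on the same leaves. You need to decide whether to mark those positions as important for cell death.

A hasty reading can blame the sequence when the free peptide format is at fault. That risk arises when even the unmodified core fails to kill as a peptide, and it calls for testing carrier fusions. Here the synthetic parent kills consistently on the same leaves, so the ordinary interpretation stands. Record the three substitutions as abolishing peptide-triggered death at 1 µM, and keep using peptides. As usual, confirm the substitutions in the full-length protein before extending the conclusion to it.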